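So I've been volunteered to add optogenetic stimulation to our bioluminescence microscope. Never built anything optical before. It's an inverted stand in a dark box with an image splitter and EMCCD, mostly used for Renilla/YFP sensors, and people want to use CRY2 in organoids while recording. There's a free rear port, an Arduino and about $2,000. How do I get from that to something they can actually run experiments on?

I'd mount an LED above the sample and pulse it between camera exposures. That suits whole organoids and needs little alignment. Save the rear port for targeted stimulation, using a 90% transmitting beamsplitter, since a GFP dichroic would discard much of your Renilla signal.

1. Buy a mounted 490 nm LED, band-pass filter excluding 440 nm, TTL-controlled driver, power supply, collimator and mounts for roughly $1,200. CRY2 still responds at 490 nm, while light near 440 nm can briefly dim RLuc8 with coelenterazine-h, falsely raising the BRET ratio. Add an emission-side shutter if the remainder allows, and borrow a power meter.
2. Illuminate the well evenly and calibrate at the sample, starting around 55 µW/cm². Organoids may need more.
3. Have the Arduino trigger both camera and LED, so that each exposure ends, the shutter closes, the LED pulses, and imaging resumes about 100 ms later. Bright light at high EM gain can damage the camera, so test with gain off.
4. Run the sequence on medium and matrix alone, lengthening the delay until any afterglow disappears.
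5. Try 100 ms pulses every 30 to 60 seconds, since CRY2 stays active for minutes. Confirm a known response in a monolayer, then find the lowest effective dose in organoids.
6. Include sensor-only organoids with substrate and light, whose ratio should stay flat, and CRY2 organoids with substrate but no light, since Renilla emission can itself activate nearby CRY2.

Give users one saved protocol, and have them handle and focus samples under red light to avoid preactivation.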